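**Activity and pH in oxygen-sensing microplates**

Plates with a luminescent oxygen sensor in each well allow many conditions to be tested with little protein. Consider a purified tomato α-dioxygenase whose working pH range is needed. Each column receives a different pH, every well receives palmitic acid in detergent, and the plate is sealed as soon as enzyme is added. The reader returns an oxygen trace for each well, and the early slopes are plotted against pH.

The most consequential choice is what fills the columns. A universal buffer simplifies pipetting, but such blends usually contain phosphate, in which α-dioxygenases can be far less active. Blends of Good's buffers are no safe substitute, since PIPES, and possibly HEPES and MOPS, can also inhibit. Rates may drop around tenfold, and unevenly across the plate, so expressing them as percentages of the best well does not restore the curve. Sensor calibration cannot help either, because the reaction itself has slowed.

Instead, give each column one buffer at 0.1 M, titrated at the reader's temperature. Assign acetate to pH 6, Tris–HCl to pH 7, 8 and 9, and glycine–NaOH to pH 9 and 10. Confirm the pH before and after reading.

Examine the two pH 9 columns first. A gap larger than the scatter among wells reveals a buffer effect, so keep the series separate on the graph. Repeat any narrow maximum in another buffer at that same pH. These recommendations rest on few enzymes, which is why each new homologue needs its own paired columns.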